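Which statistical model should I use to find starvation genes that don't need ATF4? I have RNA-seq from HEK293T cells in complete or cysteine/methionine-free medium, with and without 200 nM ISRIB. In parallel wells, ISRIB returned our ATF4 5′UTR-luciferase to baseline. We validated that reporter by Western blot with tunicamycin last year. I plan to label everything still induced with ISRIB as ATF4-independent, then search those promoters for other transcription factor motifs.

Your reporter was validated with tunicamycin, but your RNA comes from starved cells. Under cysteine/methionine starvation, the reporter is more weakly induced, and ISRIB can flatten it while only partly lowering endogenous ATF4. Your "independent" genes could therefore include ordinary ATF4 targets. Before fitting any model, blot ATF4 in all four conditions at your RNA harvest time. From the bands, calculate inhibition as (starved − starved with ISRIB)/(starved − fed). If ATF4 stays above the fed level, call those genes ISRIB-resistant, and test their independence with an ATF4 knockout.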